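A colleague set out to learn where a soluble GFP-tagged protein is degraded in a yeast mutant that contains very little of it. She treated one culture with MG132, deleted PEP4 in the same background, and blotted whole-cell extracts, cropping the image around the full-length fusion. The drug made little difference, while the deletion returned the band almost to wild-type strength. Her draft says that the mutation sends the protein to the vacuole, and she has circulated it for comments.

The blot shows that loss of the protein requires Pep4, but it does not show entry into the vacuole. Removing vacuolar proteolysis may shift amino acid pools and TORC1 signaling, and so remove a phosphorylation that triggers degradation elsewhere. This mechanism is untested and its frequency is unknown, but even complete rescue could be indirect. The first two checks below matter most.

1. Find the rescued protein. Stain wild-type, mutant, pep4Δ and double-mutant cells with CMAC, and measure vacuolar and cytoplasmic GFP separately. A direct substrate should build up inside protease-deficient vacuoles.

2. Seek evidence of delivery in the mutant that still has Pep4. Look for luminal fluorescence, and uncrop the blot to find protease-resistant GFP near 27 kDa. The ratio free GFP / (free GFP + full-length fusion) should increase in the mutant and drop without Pep4. Include a tagged, endocytosed transporter as a positive control.

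3. Run extracts from all four strains with and without phosphatase treatment. If the deletion reduces a phosphatase-sensitive mobility shift, suspect an effect upstream of degradation.

4. Plot fluorescence per cell in independent cultures, since a blot can conceal rescue confined to a subpopulation.

5. Verify that the MG132 treatment stabilizes a known proteasome substrate. Then perform a cycloheximide chase in the double mutant. Continued decay suggests another route, which can be tested by blocking both pathways. Compare untreated levels too, because cycloheximide activates TORC1.

She can keep her claim if rescue comes with vacuolar accumulation and Pep4-dependent GFP release. If the protein returns in the cytoplasm, she should report a possibly indirect dependence on vacuolar proteases and leave the site open. For now, the draft should say that loss requires Pep4, consistent with either vacuolar degradation or an indirect effect on stability.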